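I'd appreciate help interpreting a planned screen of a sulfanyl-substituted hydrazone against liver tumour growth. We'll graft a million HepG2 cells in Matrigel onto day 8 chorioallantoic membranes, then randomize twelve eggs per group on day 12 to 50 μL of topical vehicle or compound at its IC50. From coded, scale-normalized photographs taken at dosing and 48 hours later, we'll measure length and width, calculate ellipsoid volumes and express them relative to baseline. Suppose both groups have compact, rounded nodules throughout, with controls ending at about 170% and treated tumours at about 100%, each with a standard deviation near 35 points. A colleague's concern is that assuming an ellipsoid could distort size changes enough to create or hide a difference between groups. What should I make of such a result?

Let's start with what the camera sees, which is the nodule's outline, with depth inferred. Because we divide each nodule by its own baseline, any constant shape error cancels. To mislead us, shape must change differently between groups. A volume of 170% means about 19% more length and width, so treated nodules hiding equal growth would need to become 70% deeper without widening. Alternatively, controls would have to flatten substantially. Neither is likely when both stay compact and rounded.

What else fills that outline? We have Matrigel, fluid and host tissue alongside HepG2 cells. But both groups had the same graft and four days to settle before randomization, so gel shrinkage should be similar. Reduced swelling could contribute, though nothing here suggests it explains the whole gap.

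If the compound did nothing, we would expect both groups near 170%, with a standard error on their difference of about 14 points. We see 70 points, with a 95% interval of roughly 40 to 100.

We can therefore read this as real suppression of graft growth, with approximately no net enlargement over 48 hours. The ellipsoid assumption is very unlikely to explain it. Histology would tell us whether it reflects less proliferation, more death or a vascular effect.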